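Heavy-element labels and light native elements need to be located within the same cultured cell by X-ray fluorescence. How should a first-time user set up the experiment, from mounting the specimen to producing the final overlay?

Aim to collect everything in one scan, at an energy just above your label's absorption edge. That also excites the light elements, so the maps are automatically aligned. Add a low-energy scan only if they prove too weak.

- Agree on the energy with the beamline scientist, typically 12 keV for platinum or osmium, 13 for gold or mercury, and 14 for bromine. Request helium or vacuum, and check overlaps, since heavy-metal M lines can fall on phosphorus and sulfur.
- Grow cells sparsely on the flat side of sterile silicon nitride windows, 200 to 500 nanometres thick. Include unlabelled controls and spares, and handle only the frames.
- Rinse for a few seconds in isotonic ammonium acetate, blot, plunge freeze and freeze-dry. Fixing in 4% paraformaldehyde for 15 minutes and air drying is easier, but loses diffusible ions such as potassium. Frozen hydrated imaging preserves cells best if a cryostage is available.
- Photograph the dried cells with a window corner for navigation, then mount them facing the detector.
- Focus on a spare cell and locate targets with quick, coarse scans. Start mapping at 0.3 to 0.5 micron steps and 50 to 100 milliseconds per pixel, saving full spectra. A 40 micron square takes roughly 5 to 30 minutes plus overhead.
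- If you need a second pass at 3 to 5 keV, finish all the label maps first and keep the exposure short, because the more strongly absorbed beam can shrink even fixed, dried cells. This doesn't happen in every setup, so check by mapping a spare cell twice at the low energy. Use about 5 keV to include potassium and calcium.
- Fit the spectra in PyMca or MAPS, normalise to incident flux, subtract a blank window, and calibrate against a thin-film standard at each energy.

For the overlay, align separate scans on fixed markers outside the cell, using only shifts and rotation. This corrects drift but not shrinkage, so compare the cell's edge with a native signal in the first scan, such as zinc. If they differ by more than about a beam width, take the outline from the first scan or the photograph. Show the label in magenta and phosphorus or sulfur in green, with a scale bar and the individual maps alongside. Thick regions look bright in most channels, so compare with sulfur or scatter before claiming colocalisation.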